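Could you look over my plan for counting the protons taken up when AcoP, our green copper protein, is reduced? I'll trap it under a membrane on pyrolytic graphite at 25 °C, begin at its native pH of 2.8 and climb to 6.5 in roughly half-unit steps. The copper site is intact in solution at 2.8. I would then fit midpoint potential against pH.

A quick fit could turn poorly defined peaks into a false proton count. Despite its stability in solution, AcoP loses most of its wave on graphite at pH 3.5 or below. Your later points are at risk too, since the wave apparently fails to return at 4.8, although support for that is just anecdotal.

Start with a steady wave at 4.8, cover the milder buffers and finish with the most acidic. After each excursion, go back to 4.8 and follow the signal over time beside a control moved equally often between pH 4.8 buffers. Continue with that film if they agree. If it remains weaker, try one fresh film per pH, edging downward.

For each stable wave, average the anodic and cathodic peak potentials. At 25 °C, the slope in a linear region, divided by −59 mV per pH unit, gives protons per electron.

Expect your usable interval to lie above the physiological pH of 2.5–3. Report the proton count for that interval, and do not extrapolate it to native conditions.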